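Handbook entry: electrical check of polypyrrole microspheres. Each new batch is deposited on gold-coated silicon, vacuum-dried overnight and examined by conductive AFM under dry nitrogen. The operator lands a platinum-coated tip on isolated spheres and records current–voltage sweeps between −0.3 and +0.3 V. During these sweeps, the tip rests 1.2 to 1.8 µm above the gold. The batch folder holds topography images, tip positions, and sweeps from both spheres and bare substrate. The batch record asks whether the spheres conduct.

Read these sweeps in the ordinary way, taking a slope clearly above the noise as evidence of conduction.

1. Confirm the contact heights by subtracting the substrate's z position from that of the tip. Within roughly 20 nm of a conductive surface, leakage can make an insulator appear to conduct, and insulating and conducting reference particles are needed to set a height cutoff. Here the smallest gap is 1.2 µm, about sixty times that distance, so this calibration is unnecessary.

2. Inspect the sweeps on bare gold. They confirm that the tip works and show the highest conductance the setup can measure.

3. Record a few sweeps with the tip held clear of the sample, about 1 µm above the gold, to establish the noise. The reach of leakage varies between laboratories and is only a few nanometres in some, so this also checks the background on our instrument at the working height.

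4. Check in the topography that each point lies on a single intact sphere. Poor contacts within a loose pile can hide conduction. If more points are needed, locate them in non-contact mode and lift the tip between them to avoid dragging spheres.

5. Fit G = dI/dV near zero bias for each sweep, and compare it with the scatter of slopes from step 3. Using the slope prevents a constant amplifier offset from being counted as a signal.

6. If any sweeps are flat, retest the tip on gold, because a worn or dirty coating can suppress current.

7. Enter the spheres as conducting under dry conditions if their slopes consistently exceed the noise, and give the heights and settings. Keep the statement qualitative, since G includes the contacts and supplies neither an absolute conductivity nor the identity of the carriers.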